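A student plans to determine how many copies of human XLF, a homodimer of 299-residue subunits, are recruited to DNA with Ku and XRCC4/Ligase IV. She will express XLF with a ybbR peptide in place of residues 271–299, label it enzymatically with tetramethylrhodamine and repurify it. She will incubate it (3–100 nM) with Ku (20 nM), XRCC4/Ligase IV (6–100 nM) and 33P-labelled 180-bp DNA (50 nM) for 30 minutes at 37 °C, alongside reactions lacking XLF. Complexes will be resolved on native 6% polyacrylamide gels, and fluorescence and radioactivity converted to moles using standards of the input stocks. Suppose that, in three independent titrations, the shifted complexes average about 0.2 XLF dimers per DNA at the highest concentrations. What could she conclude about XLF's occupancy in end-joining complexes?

My first thought is about what the tag replaces. Counting subunits by fluorescence works for proteins whose labelled version binds like the native one, and a disordered tail often looks like a safe place for a tag. XLF's tail, however, carries its Ku-binding motif at the extreme C terminus, along with basic residues that support DNA binding. Replacing residues 271–299 removes these from both subunits.

I would still expect this protein to fold, dimerize and bind XRCC4 through its head domain, so it could look healthy during purification. But it has lost a principal route of recruitment to Ku-bound DNA. The remaining XRCC4 contact is weak, roughly micromolar, against at most 100 nM protein here. That loss is easily large enough to explain 0.2 dimers per DNA, and neither repeat titrations nor reactions lacking XLF would expose it.

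I also wonder about dissociation in the gel, since band-shift counting relies on complexes surviving the run. Weakly held XLF could leave while Ku and XRCC4/Ligase IV keep the DNA shifted, and the deletion would make this worse.

I would conclude only that this truncated XLF is poorly retained, equivalent to one dimer on about a fifth of shifted DNA molecules. It probably underestimates native occupancy and does not show that XLF is normally substoichiometric. She should label full-length XLF, for example at its N terminus, confirm that it matches untagged protein in Ku-dependent supershifting and ligation stimulation, and titrate to saturation alongside the truncated version, quantifying each shifted species separately.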